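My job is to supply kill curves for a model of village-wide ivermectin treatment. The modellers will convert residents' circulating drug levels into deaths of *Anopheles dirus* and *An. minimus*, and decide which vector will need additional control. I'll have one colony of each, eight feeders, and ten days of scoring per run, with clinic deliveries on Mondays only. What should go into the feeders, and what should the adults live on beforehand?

These numbers will leave the laboratory and be treated as absolute, so every convenience I adopt will travel with them. I would naturally accept a convenience if untreated insects fed and survived well on it. But that only shows that they tolerate it, and says nothing about whether it changes their sensitivity.

With weekly deliveries, I'd be drawn to frozen plasma. At a given ivermectin concentration, though, it is less lethal than whole blood to *An. dirus* and more lethal to *An. minimus*. The model would be too gloomy about the first and too hopeful about the second, which might then go without the extra control it needs. Since the cause is unknown, I can't reason my way to an adjustment, or calibrate one species and apply it to both. Leaving vitamins in the cages all week would compound the *An. dirus* error, lifting its LC50 by something like 70%.

I'll therefore time emergence so that females are 5–7 days old on Mondays, and feed fresh whole blood, spiked with one part in a hundred of drug diluted in AB-positive plasma. They'll get 5% multivitamin syrup with 5% sucrose for their first 48 hours, then 10% sucrose, then water for the last 16–20 hours. The short course seems to reduce background deaths while avoiding most of the shift. I'll check both against sucrose-only cohort mates in the first run.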